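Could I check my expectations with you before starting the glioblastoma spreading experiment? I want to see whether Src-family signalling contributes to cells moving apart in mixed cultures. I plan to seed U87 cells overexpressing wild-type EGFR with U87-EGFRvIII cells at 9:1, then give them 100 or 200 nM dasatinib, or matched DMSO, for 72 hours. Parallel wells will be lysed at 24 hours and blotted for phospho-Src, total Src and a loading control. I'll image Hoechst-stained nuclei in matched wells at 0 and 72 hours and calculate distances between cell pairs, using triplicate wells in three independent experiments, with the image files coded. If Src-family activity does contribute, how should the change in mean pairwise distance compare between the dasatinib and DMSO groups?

Src-family kinases promote focal adhesion turnover and migration, and 100 to 200 nM dasatinib should inhibit them well, so I'd expect phospho-Src to fall relative to total Src on your 24-hour blot.

Could three days of treatment kill enough cells to mimic reduced spreading? That would take extensive death, and at these concentrations U87 cells generally stay viable, with some slowing of growth. Substantial killing usually needs micromolar doses. Which way would modest cell loss push the measurement, anyway? Removing cells at random leaves the average distance across all pairs essentially unchanged and makes nearest neighbours farther apart, so it wouldn't make cells look as though they had stayed together. Your Hoechst images will also give you cell counts and show any fragmented nuclei. I don't think toxicity changes the prediction.

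So, if Src-family activity contributes to the cells moving apart, mean pairwise distance should increase less from 0 to 72 hours with dasatinib than with DMSO, with 200 nM having a similar or somewhat stronger effect than 100 nM.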